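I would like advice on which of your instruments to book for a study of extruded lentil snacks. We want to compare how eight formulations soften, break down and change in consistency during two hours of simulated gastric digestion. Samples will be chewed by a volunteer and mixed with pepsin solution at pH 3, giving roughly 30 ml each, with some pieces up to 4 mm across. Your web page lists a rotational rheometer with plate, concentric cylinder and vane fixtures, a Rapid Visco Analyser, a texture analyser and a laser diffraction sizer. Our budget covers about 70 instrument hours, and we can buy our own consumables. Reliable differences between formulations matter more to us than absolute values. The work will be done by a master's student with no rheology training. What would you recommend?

Book the Rapid Visco Analyser and fit baffles to the cans. It suits your sample volume, holds 37 °C, stirs suspensions with small pieces and is easy for a beginner. Its two-hour trace gives a good comparative measure of changing consistency.

In a smooth can, a chewed lump can ride around on the paddle unmixed. Keep the standard paddle and attach three evenly spaced vertical plastic strips (1 × 1 × 50 mm) inside, leaving about 1 mm clearance. Brief spikes probably mark fragments catching, so note when they stop as a rough guide to breakdown.

Start with 25 to 30 g per can at 160 rpm, keeping mass and dry solids identical. Triplicates of eight formulations take about 60 hours including changeovers, leaving ten for training, pilots and repeats. Pilot the likely thickest and thinnest products to find a dilution that keeps both comfortably above about 50 cP, and include a run without pepsin. Check that the lump breaks up, hard pieces don't jam and the strips survive warm acid. Compare starting viscosity, percentage fall and the mean of the last ten minutes.

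Chewing will probably be your largest source of scatter, so use one volunteer, fix the portion, chew count and loading delay, and randomise the order. Check pH after mixing and at the end, because lentil protein buffers strongly and salivary amylase can keep thinning the sample above about pH 4. Buy around 35 cans and paddles, and check ethics requirements early.

The vane rheometer is better if the digests prove too thin or you need yield stress, but requires more supervision. Your pieces are too large for plates, standard cylinders and most laser sizers. For breakdown, wet sieve each finished digest, and add the texture analyser only if the firmness of individual pieces matters.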